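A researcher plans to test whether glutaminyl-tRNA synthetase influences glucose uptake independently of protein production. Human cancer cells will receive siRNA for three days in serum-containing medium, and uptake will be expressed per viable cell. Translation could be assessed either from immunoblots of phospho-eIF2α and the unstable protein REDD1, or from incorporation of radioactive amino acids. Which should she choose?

The familiar objection, that knockdown leaves fewer cells to take up glucose, is met by counting viable cells. A subtler difficulty is that the blots substitute a concentration for a rate. Concentrations settle wherever formation and loss balance, so similar readings need not mean similar activity. A yeast mutant that is continually digesting its own contents, for instance, can give a reporter reading like wild type, probably because cell division keeps thinning out the reporter.

Here the reporter is REDD1, formed by translation and lost by degradation, and either process may adapt over days. Phospho-eIF2α offers little insurance, since translation can slow by other routes. The actual explanation is unknown, but sustained depletion can leave both markers normal while only about 30% of synthesis remains. She would overestimate translation and might wrongly announce a separate metabolic function.

She should choose incorporation, and measure it for each target on the day of the uptake assay. Cells receive [³⁵S]methionine/cysteine for two hours, with background wells given 100 µM cycloheximide 30 minutes beforehand. From acid-precipitable counts per cell, relative synthesis is (knockdown − background)/(non-targeting − background). If it is reduced, she should bracket that reduction with cycloheximide over all three days, confirm with lactimidomycin, and ask whether the inhibitors reproduce the change in glucose uptake.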